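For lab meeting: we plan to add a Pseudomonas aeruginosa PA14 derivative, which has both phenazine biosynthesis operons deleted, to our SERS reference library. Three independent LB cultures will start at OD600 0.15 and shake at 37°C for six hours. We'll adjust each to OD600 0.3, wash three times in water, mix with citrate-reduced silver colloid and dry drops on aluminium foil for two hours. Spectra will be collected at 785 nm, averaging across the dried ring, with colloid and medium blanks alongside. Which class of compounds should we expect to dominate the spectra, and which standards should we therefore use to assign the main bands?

SERS reports whatever reaches and binds the silver, so the bulk composition of the cell is a poor guide. Water-washed bacteria at 785 nm usually give spectra dominated by purines, released as starving cells break down nucleotides. To expect that here, I have to assume that the cells release purines, that medium is removed, and that no other metabolite outshines them.

Pyocyanin would be the obvious competitor in PA14, since its long-wavelength absorption gives it extra enhancement at 785 nm. Deleting both biosynthesis operons removes it and the other phenazines. Three washes should remove most LB components, and the blanks will help identify residual medium and citrate bands.

The absence of other competitors is my weakest assumption. A six-hour culture should be dense enough to make alkylquinolones such as PQS and HQNO, and the deletion leaves that pathway intact. They are hydrophobic, so they could survive washing in the outer membrane and be pressed against silver during drying. Meanwhile, Pseudomonas can catabolise purines, which might weaken their signal. However, quinolones have no electronic resonance near 785 nm and tend to remain in membranes, whereas free purines diffuse to the colloid, displace citrate and scatter strongly even at low concentrations. Water washing and two hours of drying favour their release, and I recall washed pseudomonads giving purine-type spectra, though I am less sure of the proportions. Pyoverdine and pyochelin should be largely repressed in LB and further depleted by washing, and the main cyanide band lies outside the fingerprint region.

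I therefore expect purine degradation products to dominate, probably with strong bands near 725–735 and 650–665 cm⁻¹, and regard quinolones as a modest risk for secondary bands. I would assign the spectra using adenine, hypoxanthine, xanthine, guanine, uric acid and AMP, dried with the same colloid on the same foil.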